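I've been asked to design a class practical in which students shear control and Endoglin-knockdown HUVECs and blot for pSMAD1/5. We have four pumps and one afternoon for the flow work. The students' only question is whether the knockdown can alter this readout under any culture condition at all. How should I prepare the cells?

The customary starvation would test a ligand-capturing protein with hardly any ligand around. A helper can look indispensable during a shortage, which misleads anyone who extends the result to normal supply. That is probably why Endoglin knockdown blunts the 30-minute response in 0.2% serum, whereas in 20% it has no detectable early effect and raises pSMAD1/5 by 24 hours.

But the students aren't extending anything to vessels. One condition with a real difference answers their question, however much that condition magnifies Endoglin's importance.

So I'll follow custom: four hours without serum or growth supplement, then 30 minutes of shear in 0.2% serum, with static slides alongside. They should see weaker induction in the knockdown lanes.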